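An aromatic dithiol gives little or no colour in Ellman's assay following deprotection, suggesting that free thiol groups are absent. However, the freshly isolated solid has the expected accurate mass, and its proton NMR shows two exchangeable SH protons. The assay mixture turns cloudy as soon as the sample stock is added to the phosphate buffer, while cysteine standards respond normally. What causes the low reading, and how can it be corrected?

The dithiol is almost certainly precipitating before it can react with Ellman's reagent. The mass and SH signals show that deprotection worked, while the cysteine standards only validate the assay for a water-soluble thiol.

1. Prepare a fresh stock in degassed acetonitrile or DMF. Avoid DMSO, which oxidises aromatic thiols.
2. Use 30 to 50% of that solvent in degassed 20 mM phosphate or Tris at pH 7.5 to 8, with 1 mM EDTA. Check that the blank stays clear, since concentrated phosphate can itself precipitate.
3. Add DTNB to about 0.2 mM, then the dithiol to 10 to 25 µM, so that it reacts as it disperses.
4. Read at 412 nm once the signal is steady, subtracting reagent and sample blanks. Run standards in the same mixture, because the cosolvent changes the response.

A clear solution giving about two thiols per molecule confirms the explanation. If it is clear but still reads low, the stock may have oxidised, so recheck it by HPLC or NMR. Any reducing agent used to rescue it must be removed, as DTT and TCEP both react with DTNB.

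Should cloudiness persist, use DTNB in methanol with a little Hünig's base, or integrate the SH signals against a weighed NMR standard in a dry, aprotic solvent.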